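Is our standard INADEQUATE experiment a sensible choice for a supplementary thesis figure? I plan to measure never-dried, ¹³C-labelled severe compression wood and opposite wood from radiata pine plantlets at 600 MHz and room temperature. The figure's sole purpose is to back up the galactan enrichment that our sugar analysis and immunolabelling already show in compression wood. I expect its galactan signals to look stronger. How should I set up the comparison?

Go ahead with INADEQUATE on both tissues, and look for extra intensity near 78.5 and 74.5 ppm in the compression wood.

The experiment falls short in this material when someone needs a full galactan assignment. With either direct or cross polarisation, it distinguishes only about two of the six carbons in each residue. Getting the rest calls for cross-polarisation proton-driven spin diffusion with 30 ms mixing, followed by subtraction of opposite-wood slices at 78.5 and 69.5 ppm.

Your figure, however, only has to support an enrichment established by two other methods. The backbone signals that INADEQUATE does show are enough for that, so the routine comparison will serve.

1. Separate the two tissues cleanly, keep them wet and pack each into its own rotor in the same way.

2. Run your standard experiment on each, with the same polarisation method, spinning rate, delays and number of scans.

3. Process the spectra identically. Plot them on a consistent scale with matching contour levels, and state how you scaled them.

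4. Overlay the carbohydrate regions and mark the backbone positions near 78.5 and 74.5 ppm. Expect broad features that are stronger in compression wood. You may also make out partly resolved terminal C4 and C5, but your argument does not need them.

5. Present the overlay alongside the sugar analysis and immunolabelling, and take any numerical statement about composition from the sugar analysis.

Some signal in opposite wood is no cause for concern, because that tissue contains some galactan too. Likewise, being unable to trace a whole residue in compression wood is normal and does not suggest that the polymer is scarce.

Keep your planned experiment, and describe the additional intensity at those two positions as corroborating the galactan enrichment.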